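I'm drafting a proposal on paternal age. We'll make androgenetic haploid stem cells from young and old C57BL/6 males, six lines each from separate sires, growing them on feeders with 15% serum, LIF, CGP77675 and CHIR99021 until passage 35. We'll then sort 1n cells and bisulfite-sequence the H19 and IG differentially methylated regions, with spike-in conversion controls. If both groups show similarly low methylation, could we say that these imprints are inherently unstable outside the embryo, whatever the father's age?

Reviewers often ask about faulty bisulfite conversion, but your spike-ins address that. My concern is that both groups spend their whole lives in the conditions used to launch them. A shared environment that steadily removes an inherited mark can bring different starting states to the same endpoint. Agreement between groups then says more about the environment than about their origins.

Your inhibitor pair, known as a2i, doesn't prevent these two regions from losing methylation during long culture with serum. Serum itself is probably to blame, though this isn't proven. Low values are therefore what I'd expect from the medium alone. You would be calling an avoidable loss inherent, and any real effect of paternal age might have been erased before you looked.

To make the result interpretable, leave a2i/LIF in place from blastocyst plating to harvest, at 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF, and make serum temporary. Give it during the outgrowth, which otherwise won't passage, and for the first one or two passages. Then put every line into serum-free N2B27 on feeders, at the same passage in both groups. Sequence both regions soon after that change as well as at passage 35, so that you can distinguish starting differences from later drift.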